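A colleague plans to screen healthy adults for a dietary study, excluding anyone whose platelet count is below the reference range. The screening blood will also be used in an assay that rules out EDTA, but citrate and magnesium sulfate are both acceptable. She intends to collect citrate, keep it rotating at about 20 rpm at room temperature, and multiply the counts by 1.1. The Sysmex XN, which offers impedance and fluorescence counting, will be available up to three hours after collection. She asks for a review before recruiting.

Switch to magnesium sulfate, stand the tubes upright away from the rotator, and count by fluorescence. Invert them only at collection and just before analysis.

Stillness matters most. Three hours of rotation clumps platelets in either anticoagulant and removes about 30% of the count, so eligible volunteers could be turned away. Multiplying by 1.1 accounts only for citrate's dilution. Left still for the same period, magnesium sulfate loses almost nothing, whereas citrate loses about 15%. Fluorescence is needed because impedance reads about 10% below EDTA even in fresh magnesium sulfate blood.

A shorter spell on the rotator would not rescue the original plan, since citrate is down about 10% within 15 minutes. That early drop might reflect aggregates too small to be called clumps on a smear, but the count is low whatever explains it.

If a tube is agitated by mistake and reads low, record its handling and count a fresh sample promptly. Losses vary too much for a standard adjustment. Recruitment should proceed with still magnesium sulfate tubes and fluorescence counts.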